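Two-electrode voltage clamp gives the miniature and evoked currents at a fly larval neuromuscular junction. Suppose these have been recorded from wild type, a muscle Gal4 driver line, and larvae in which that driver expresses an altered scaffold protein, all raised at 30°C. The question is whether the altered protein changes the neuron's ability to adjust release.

Let a be mean miniature amplitude and n be quantal content. The mean evoked current is E = an, so calculate n = E/a for each junction.

Set wild-type a and n to 1. If the driver alone scales a by d, feedback that preserves E makes n = 1/d. At 30°C, d can be roughly two thirds, making n about 1.5. That estimate rests on limited voltage recordings, so measure d under clamp in co-reared driver heterozygotes.

Now let the transgene abolish feedback. Then n returns to 1, although E falls to d. Requiring n to differ from both controls thus rejects a true defect.

Dividing by the driver values removes the offset. Define m = a(transgene)/a(driver) and q = n(transgene)/n(driver), so the relative evoked current is mq. For m below 1, full compensation gives q ≈ 1/m, partial compensation gives 1 < q < 1/m, and no additional compensation gives q ≤ 1.

Blaming the transgene assumes that feedback would otherwise work. Heat with receptor impairment can break that assumption, so repeat failures at 25°C with expression verified.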